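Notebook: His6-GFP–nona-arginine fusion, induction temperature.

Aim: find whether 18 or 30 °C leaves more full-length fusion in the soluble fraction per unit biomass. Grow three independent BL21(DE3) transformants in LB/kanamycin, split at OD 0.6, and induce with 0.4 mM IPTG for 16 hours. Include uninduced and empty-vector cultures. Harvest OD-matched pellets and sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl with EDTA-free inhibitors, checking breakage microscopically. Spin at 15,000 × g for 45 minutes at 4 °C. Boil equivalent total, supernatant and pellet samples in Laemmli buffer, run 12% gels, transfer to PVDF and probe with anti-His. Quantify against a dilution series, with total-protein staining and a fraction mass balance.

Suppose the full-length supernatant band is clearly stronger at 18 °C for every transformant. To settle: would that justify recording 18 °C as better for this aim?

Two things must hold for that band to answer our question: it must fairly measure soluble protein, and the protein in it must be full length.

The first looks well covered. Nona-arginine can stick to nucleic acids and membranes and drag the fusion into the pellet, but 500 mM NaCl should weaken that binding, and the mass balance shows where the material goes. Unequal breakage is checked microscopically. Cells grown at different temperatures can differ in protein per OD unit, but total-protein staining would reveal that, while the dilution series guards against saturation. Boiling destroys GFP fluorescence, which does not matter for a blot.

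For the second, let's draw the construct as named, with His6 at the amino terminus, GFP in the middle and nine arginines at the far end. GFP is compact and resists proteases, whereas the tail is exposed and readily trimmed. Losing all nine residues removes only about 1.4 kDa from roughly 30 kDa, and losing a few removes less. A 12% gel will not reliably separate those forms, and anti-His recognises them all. Could that reverse the ranking? Trimming would have to be considerably worse at 18 °C than at 30 °C, enough to cancel a clear difference in every transformant. Proteolysis generally slows in the cold, so any hidden trimming more probably flatters the warmer culture. BL21(DE3) also lacks OmpT, the main protease that cuts between basic residues during lysis, and both sets are broken on ice with inhibitors.

Measuring the tail directly would mean six purifications followed by mass spectrometry, which is days of work to test an unlikely reversal. It would also introduce a step where these constructs do cause trouble. Soluble fusions with cationic peptides can bind nickel resin poorly, possibly because the tag is masked, so the recovered protein might not represent the supernatant. Our comparison involves no capture. Samples are boiled in Laemmli buffer, which unfolds the protein and exposes the tag equally at both temperatures.

We should run the experiment as written. If the full-length supernatant band is clearly stronger for all three transformants, within the range of the dilution series, we can record 18 °C as better for soluble full-length fusion per unit biomass.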